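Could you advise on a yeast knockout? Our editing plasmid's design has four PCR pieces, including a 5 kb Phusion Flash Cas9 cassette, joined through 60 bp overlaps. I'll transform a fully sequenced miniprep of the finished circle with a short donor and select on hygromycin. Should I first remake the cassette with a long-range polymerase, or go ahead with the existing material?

A long PCR product with short overlaps does give me pause, because nearly equal sizes can conceal unequal molecules. Mass spectrometrists face this when ions of different composition merge into one tidy peak. In yeast assembly, a normal-looking band can probably contain cassettes with incomplete overlaps, leaving cells to build plasmids without Cas9.

That requires the cells to do the joining, however. Yours will receive a finished circle, and sequencing has already established that the cassette and its junctions are there. Whatever defective molecules the original PCR contained, they have no bearing on this clone. Use the existing miniprep, transform it with your donor, and genotype the knockouts as you normally would.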